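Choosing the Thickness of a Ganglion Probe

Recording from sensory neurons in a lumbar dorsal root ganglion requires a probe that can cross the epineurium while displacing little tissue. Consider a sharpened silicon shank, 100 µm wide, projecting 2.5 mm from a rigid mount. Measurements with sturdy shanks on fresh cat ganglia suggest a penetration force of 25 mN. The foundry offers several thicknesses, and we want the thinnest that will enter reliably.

Assuming that the tissue pins the tip gives 18 µm. However, tips skate and ganglia shift, so even shanks with a severalfold load margin on that basis can buckle. Use the fixed-free factor, K = 2, in t = [12F(KL)²/(π²Ew)]^(1/3). With our force F, length L, width w and E = 169 GPa, the baseline becomes about 36 µm, eight times as stiff. Recalculate with the force at that thickness, then add margin separately. Reliability exactly at this limit is untested, so verify it with repeated insertions into fresh ganglia.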